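## Protein from E. coli can arrive phosphorylated

When you make a eukaryotic protein in E. coli as a kinase substrate or negative reference, you usually assume that, without a kinase domain, it carries no phosphate. Yet the Arabidopsis RNA-binding protein AtUBP1b comes out already phosphorylated on serine, threonine and tyrosine, at sites detectable by mass spectrometry. It runs as two bands, and both react with phosphoserine and phosphothreonine antibodies.

The evidence comes from this single protein, His-tagged, expressed at high yield in strain M15 for 16 hours at room temperature and purified natively with phosphatase inhibitors. How far it extends isn't established, so check your own preparation. Host kinases are the presumed source.

## Phosphatase can leave signal behind

To reduce the signal, use 2000 units of lambda phosphatase for 10 nmol of protein in 50 µL of buffer containing 2 mM MnCl2, for 1 hour at 30 °C. Judging by unquantified blots, this clears AtUBP1b's lower band of phosphoserine and phosphothreonine signals, and purifying without phosphatase inhibitors yields more of that band. Whether tyrosine is cleared isn't established. The upper band's signals weaken but persist, even with twice the enzyme. That remainder could be resistant phosphate, incomplete digestion or nonspecific antibody binding.

Calf intestinal and shrimp alkaline phosphatases leave the signal visibly unchanged, although the evidence is anecdotal.

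## Measure the baseline before crediting a kinase

Blot about 5 µg of your preparation per lane, with and without lambda phosphatase. Treat a known phosphoprotein alongside it to confirm that the enzyme and antibodies work.

Whatever causes the background, include a no-kinase sample from the same preparation in every blot and mass spectrometry site map. Credit your kinase only with signals or sites that rise above that baseline.

If you only need to know whether your protein gains phosphate, the usual gamma-labelled ATP assay remains right. It reveals only newly added phosphate and works for AtUBP1b in wheat germ extract. Extract proteins also become labelled, so run extract alone and protein alone, and look for a band at your protein's position that needs both.

Let the phosphatase blot decide your next step. If the untreated protein gives no signal, proceed but keep the baseline, because these antibodies miss tyrosine and some other sites. If treatment removes the signal, the phosphate is real, so use the treated protein after removing or inhibiting the phosphatase. If signal persists, use mass spectrometry or a Phos-tag gel to distinguish phosphate from antibody background before using that preparation as an unphosphorylated reference.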